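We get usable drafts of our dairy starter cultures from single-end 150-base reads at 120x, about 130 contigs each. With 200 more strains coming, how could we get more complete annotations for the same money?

I would switch to paired-end 150-base reads at about 50 to 60x and put any savings into Nanopore reads for representative strains. Going beyond that depth adds little, because your contigs probably break mostly at insertion sequences and rRNA operons, which are longer than the reads. Pairing helps modestly, but only long reads will span those repeats and recover the genes around them.

- Pilot the change first. Subsample a few existing datasets to 40, 60 and 80x, reassemble, and compare complete gene counts. Then try paired reads on the same strains, aiming for inserts of 400 to 500 bases.
- Get quotes that separate library preparation from sequencing. For genomes this small, libraries often dominate, so halving depth saves little unless you also pool more strains per run or use reduced-volume preparations.
- Assemble with Shovill or SPAdes, cluster the strains by similarity, and choose one per lineage for long reads. Starter collections often contain many near duplicates, so 15 to 25 may be enough.
- Sequence those to about 50x on R10.4.1 flow cells, around 24 per MinION run, using gently extracted DNA. Assemble with Unicycler in hybrid mode, or Flye followed by short-read polishing. Avoid size selection, which loses small plasmids.
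- Annotate everything with one version of Bakta, supplying trusted proteins from the closed genomes, then use Panaroo to recover missed calls and reconcile fragments. This also improves your existing drafts for free.

If library costs leave no savings, price Nanopore alone for all 200 with rapid barcoding. It can be competitive in house and usually closes chromosomes, but check a few strains against your Illumina data, since residual errors can create false pseudogenes. It is also the better choice if you need each strain's plasmids resolved.

Whichever you choose, judge the pilot on lactose, protease, exopolysaccharide and phage defence loci, which often lie among repeats. Compare tRNA counts with a closed genome too, since single-end drafts can lose whole tandem arrays and the tRNAs in rRNA operons, which neither extra depth nor reannotation will restore. Extract DNA after minimal subculturing, because starters readily lose plasmids.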